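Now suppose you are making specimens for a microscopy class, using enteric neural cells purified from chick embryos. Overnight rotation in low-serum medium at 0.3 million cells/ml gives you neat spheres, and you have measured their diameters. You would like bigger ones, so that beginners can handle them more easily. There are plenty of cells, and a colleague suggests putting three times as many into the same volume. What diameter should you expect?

Probably a smaller one. You might reason that more collisions build bigger spheres, but in quail cells, size holds roughly steady up to half a million per ml and then declines. With hardly any division, smaller spheres mean that tripling the input more than triples the count, provided incorporation holds. Chick cells may differ, so rotate both densities side by side for 18 hours and measure at least fifty spheres from each at 20×. For bigger specimens, try keeping your present density and extending the culture towards 48 hours.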